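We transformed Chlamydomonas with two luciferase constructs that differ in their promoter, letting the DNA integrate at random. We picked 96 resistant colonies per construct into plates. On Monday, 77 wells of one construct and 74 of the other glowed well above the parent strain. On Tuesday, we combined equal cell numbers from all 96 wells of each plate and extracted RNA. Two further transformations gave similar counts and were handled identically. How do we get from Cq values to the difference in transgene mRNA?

A pool's signal is an average over all its clones, including any silent ones. If a fraction f express at a mean level m, and the assay adds background b, a working model is S = f × m + b. The measured ratio between constructs is then

R = (f₁ × m₁ + b) / (f₀ × m₀ + b).

When expressers are scarce, as they often are in Chlamydomonas, b can dominate both terms and pull R toward one. That would call for screening equal numbers of clones and extracting RNA from the brightest few. Evidence for this effect is thin, and experience varies between labs, so your own counts and controls should decide.

Here, about four fifths of the clones of each construct were expressing the day before harvest. Silent clones lower the signal by only about a fifth, so the existing pools are suitable and the ordinary calculation follows.

1. Treat the RNA with DNase, and confirm that the transgene amplifies well ahead of the parental and no-reverse-transcriptase controls. You can then drop b. Because f₁ and f₀ are nearly equal, R is close to m₁/m₀.
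2. With product doubling each cycle, starting template is proportional to 2^(−Cq). Dividing by a reference transcript gives 2^(−ΔCq), where ΔCq is transgene Cq minus reference Cq.
3. Dividing one construct by the other subtracts the exponents. Thus ΔΔCq is test ΔCq minus control ΔCq, and R = 2^(−ΔΔCq).
4. Each pool is one biological sample. Calculate ΔΔCq for each of the three transformations, then convert its mean and confidence limits to fold changes.
5. Check that mRNA follows luciferase activity in the same cultures.

Report R as the ratio between unselected populations, with the fraction expressing for each promoter beside it.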